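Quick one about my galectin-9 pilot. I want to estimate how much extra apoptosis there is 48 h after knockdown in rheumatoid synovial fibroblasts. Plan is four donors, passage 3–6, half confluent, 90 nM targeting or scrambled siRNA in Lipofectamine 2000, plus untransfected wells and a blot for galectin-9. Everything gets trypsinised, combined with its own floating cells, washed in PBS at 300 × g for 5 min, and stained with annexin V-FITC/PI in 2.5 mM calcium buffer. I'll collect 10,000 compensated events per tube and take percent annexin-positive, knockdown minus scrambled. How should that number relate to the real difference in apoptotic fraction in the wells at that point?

Annexin V binds phosphatidylserine in the presence of calcium, so it labels early apoptotic cells that have exposed it, along with later, leaky cells that also take up PI. Because you're pooling the floaters with the attached cells, you're sampling nearly the whole well, including the dying cells that would otherwise be thrown away.

Trypsin and Lipofectamine can both disturb membranes and make some cells annexin-positive. To distort your difference, though, they'd have to do that much more in knockdown than in scrambled cells. Both get the same lipid, siRNA dose and harvest, and there's no particular reason to expect galectin-9 loss to make healthy cells more sensitive to trypsin. That background therefore largely subtracts out, and your untransfected wells will show how much the transfection adds. Its remaining effect is slight compression: if handling labelled 5% of otherwise healthy cells, a true 20-point difference would read as roughly 19.

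Counting error is small too. With 10,000 events per tube, it's roughly half a percentage point on the difference, probably well below the variation between donors.

So knockdown minus scrambled should be a good estimate of the real difference in apoptotic fraction at 48 h, in both direction and approximate size. Count both annexin-positive quadrants with the same gates, subtract within each donor, and report the four differences with their mean and spread alongside the blot.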